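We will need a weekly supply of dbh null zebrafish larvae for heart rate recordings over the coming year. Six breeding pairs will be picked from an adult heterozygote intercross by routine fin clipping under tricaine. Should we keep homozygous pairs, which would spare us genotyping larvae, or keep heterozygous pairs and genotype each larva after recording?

The first scheme rests your whole supply on a few mutant adults tolerating ordinary husbandry. Growing up normally does not show that an animal can withstand everything its siblings can, and routine procedures may expose the difference. Your breeders face anesthesia once and spawning repeatedly, so the apparent shortcut could leave you without parents partway through the year.

Adult dbh homozygotes sometimes die during or shortly after mating, possibly from stress, although the cause is unknown. Keep heterozygous pairs, which give one quarter mutant larvae along with sibling controls.

Alter the selection step as well, because homozygotes will be in that tank whichever parents you want. They often die after the usual 0.16 mg/ml tricaine and survive half that concentration. Clip every candidate, from the first onward, at 0.08 mg/ml, using 4 ml of buffered 4 mg/ml stock plus 196 ml of system water.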